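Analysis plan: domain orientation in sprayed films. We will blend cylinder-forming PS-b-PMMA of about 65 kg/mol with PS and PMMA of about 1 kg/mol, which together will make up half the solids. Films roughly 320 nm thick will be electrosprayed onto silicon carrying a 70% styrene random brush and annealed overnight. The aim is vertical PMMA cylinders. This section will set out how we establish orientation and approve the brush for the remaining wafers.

Orientation will be measured in the blend itself. Although neat copolymer rules predict vertical cylinders near 70% styrene, well-ordered cylinders lie horizontally in thick sprayed blends very like ours. The brush composition therefore counts only as a starting guess.

We will anneal one pilot film, collect grazing-incidence small-angle X-ray scattering (GISAXS), and image its top and a cleaved edge by SEM. Orientation will be scored as vertical, horizontal or mixed at the surface, middle and substrate. We will approve the brush only if cylinders stand throughout, and otherwise screen further brushes with the same blend.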